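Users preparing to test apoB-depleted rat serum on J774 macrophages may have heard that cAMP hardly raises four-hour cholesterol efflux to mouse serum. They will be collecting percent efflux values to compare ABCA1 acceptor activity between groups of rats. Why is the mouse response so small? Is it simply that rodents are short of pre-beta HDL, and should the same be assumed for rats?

With C57BL/6 serum, cAMP adds two percentage points or less, at most about a fifth of total efflux. The cause is unsettled. Scarce pre-beta HDL is one possibility. Weak induction or substantial baseline ABCA1 activity are others, and would make the increment understate the transporter's role.

1. Run every rat serum with and without cAMP, because rats need their own measurement.

2. Subtract each condition's serum-free blank to remove background.

3. Report treated minus untreated efflux as the ABCA1 proxy, with both totals, since totals alone can mask group differences.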